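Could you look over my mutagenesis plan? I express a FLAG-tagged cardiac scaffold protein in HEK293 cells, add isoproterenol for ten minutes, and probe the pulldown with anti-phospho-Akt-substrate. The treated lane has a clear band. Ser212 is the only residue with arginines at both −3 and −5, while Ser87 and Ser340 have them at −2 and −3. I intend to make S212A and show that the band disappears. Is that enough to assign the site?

Make the double and triple mutants now as well. Your antibody can recognize sites without the −5 arginine, so Ser87 and Ser340 may contribute. If they respond to isoproterenol, I expect S212A to keep a band even if Ser212 really is phosphorylated.

Send treated and untreated pulldowns for mass spectrometry, check the coverage, and add any other responsive basic sites to your panel. Run wild type, all singles and the combinations with and without agonist. Normalize to FLAG, subtract each construct's basal value, and divide that increase by the wild-type increase. You have to measure this fraction, because motif fit cannot predict it and the evidence from other proteins is thin.

The combination that brings induction to background implicates that set of sites. Check that it still binds its usual partners, then restore each serine alone to see which are detected. Confirm the sites on endogenous protein using mutant-validated site-specific antibodies. Before naming a kinase, test PKA and Akt inhibitors, with a known substrate of each as a control.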